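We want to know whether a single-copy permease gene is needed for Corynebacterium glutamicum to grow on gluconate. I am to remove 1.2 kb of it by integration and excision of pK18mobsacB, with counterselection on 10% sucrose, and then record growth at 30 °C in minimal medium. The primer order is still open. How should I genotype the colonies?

What I have to demonstrate is a negative about a whole chromosome. An assay anchored to one neighborhood can't do that, since it returns the desired answer as soon as that neighborhood is right, whatever remains in others.

Sucrose tolerance and kanamycin sensitivity will speak only to the vector markers, and a flanking product only to the permease's usual home. If a functional copy had settled elsewhere, growth could continue, and I would report that the permease isn't needed.

There is a precedent in Bacillus subtilis, where pMAD deletions can leave a single-copy target present at a new locus despite a correct junction and loss of the plasmid. With little evidence and no known cause, I can't say whether my vector and host share the problem, so I will check directly.

I'll order four primer pairs: one outside the arms, one in the backbone, one unique to the interior of the deleted 1.2 kb, and one for an unrelated locus. Among several independent, purified colonies, I want those giving the short flanking product and the unrelated product, and nothing with the other two pairs. The interior pair must also amplify the parent and leave a water control blank. If it amplifies a candidate, I will restreak, prepare new DNA, and abandon that clone should it amplify again.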